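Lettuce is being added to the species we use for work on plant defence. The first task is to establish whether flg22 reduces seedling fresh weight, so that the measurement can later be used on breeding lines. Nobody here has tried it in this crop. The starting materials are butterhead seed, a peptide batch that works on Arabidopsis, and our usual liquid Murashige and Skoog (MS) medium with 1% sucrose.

Settle the sugar content before screening any lines. In poppy, 1% sucrose can hide flg22 growth inhibition even while Arabidopsis responds normally. The evidence is narrow and may not extend to lettuce, so test it directly.

1. Prepare liquid MS with 0% and 1% sucrose, each with water or 5 µM flg22. Each medium needs its own mock because sugar itself affects growth.
2. Keep MS strength and any medium changes identical, so that differences can be assigned to sucrose.
3. Include Arabidopsis to confirm peptide activity. It cannot show that a medium suits lettuce.
4. Grow at least eight seedlings per combination for five to seven days, weigh them, and repeat independently, since a small effect can come and go.
5. Express inhibition within each medium and repeat as 100 × (1 − mean treated weight / mean mock weight).
6. Adopt the medium with healthy mocks and consistent inhibition, because a masking medium could create false differences between lines.
7. If neither works, measure the reactive oxygen burst in leaf discs with luminol, since unchanged weight does not prove insensitivity.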